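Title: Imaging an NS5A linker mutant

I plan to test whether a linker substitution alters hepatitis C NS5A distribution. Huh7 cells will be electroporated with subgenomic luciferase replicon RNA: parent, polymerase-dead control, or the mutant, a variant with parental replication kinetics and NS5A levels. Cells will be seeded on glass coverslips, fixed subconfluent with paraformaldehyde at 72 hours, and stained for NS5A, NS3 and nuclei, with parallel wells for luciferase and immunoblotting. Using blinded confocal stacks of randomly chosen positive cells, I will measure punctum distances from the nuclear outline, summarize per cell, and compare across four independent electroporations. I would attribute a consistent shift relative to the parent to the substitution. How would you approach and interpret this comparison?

The main question is whether anything besides the substitution could move NS5A puncta consistently in one group. Replication level is the obvious candidate, because membrane remodeling and protein accumulation both affect the staining pattern. Here the mutant has parental kinetics and NS5A levels, and the parallel luciferase and immunoblot wells will show whether that holds in each experiment.

Electroporation does more than deliver RNA, since it can stress cells, disturb the cytoskeleton and occasionally fuse neighbors. However, both replicons receive the same pulse, and 72 hours allows considerable recovery. Glass influences spreading, which determines how far a punctum can lie from the nucleus, but both groups share that surface and are fixed before crowding constrains them. Differences in individual cell size should therefore mainly add scatter.

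Paraformaldehyde can alter fine membrane structure, and permeabilization can extract lipids and loosely attached protein. To create a false shift, these steps would have to act differently on the mutant. NS5A is anchored by its N-terminal amphipathic helix, which a linker substitution leaves in place, and normal replication argues against seriously weakened attachment. Altered antibody recognition is also conceivable, but parental NS5A signal makes a major loss unlikely, and NS3 provides an independent view of the replicase. The polymerase-dead cells should retain little protein from input RNA by this time, making them a suitable reference for background staining.

None of these concerns is strong enough to justify a change, so the comparison should go ahead as planned. A consistent shift across the four electroporations can be attributed to the substitution with fairly high confidence, with little risk that handling produced it. A matching NS3 shift would suggest redistribution of replicase-containing membranes, whereas movement of NS5A alone would suggest a separate pool. Either reading concerns distribution in subgenomic replicon cells at 72 hours.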